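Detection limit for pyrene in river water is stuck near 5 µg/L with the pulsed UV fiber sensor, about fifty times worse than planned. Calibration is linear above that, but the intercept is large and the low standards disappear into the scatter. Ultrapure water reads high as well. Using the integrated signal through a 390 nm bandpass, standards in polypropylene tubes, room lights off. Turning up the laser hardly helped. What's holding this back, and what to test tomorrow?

You're most likely limited by laser-induced background, since ultrapure water reads high and extra power raises background and signal together. Time gating is the best fix: pyrene lives roughly 130 ns in aerated water, while most background dies within about 20 ns. Try integrating from 30 to 400 ns after the pulse returns from the sample.

Tomorrow, save full waveforms and check these in order:

- Measure fresh ultrapure water in clean glass. A large prompt signal points to fiber fluorescence, laser leakage or water Raman, which falls near 381 nm with 337 nm excitation and 404 nm with 355 nm. Gate it out, add a laser-blocking filter, and make sure it isn't saturating the detector.
- Compare that with ultrapure water left in your tubes, and repeat after rinsing the tip with methanol. Extra signal from the tubes indicates leachables, while a long tail that washes away indicates pyrene carryover.
- Remake standards at 0.05 to 5 µg/L in amber glass from a methanol stock. Polypropylene takes up pyrene, depressing low standards, though that wouldn't explain the high blank.

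Then run ten blanks and take three standard deviations divided by the slope as your limit, confirming it in spiked river water. If that falls short, use separate excitation and collection fibers, or preconcentrate 50 to 100 times on C18 cartridges.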